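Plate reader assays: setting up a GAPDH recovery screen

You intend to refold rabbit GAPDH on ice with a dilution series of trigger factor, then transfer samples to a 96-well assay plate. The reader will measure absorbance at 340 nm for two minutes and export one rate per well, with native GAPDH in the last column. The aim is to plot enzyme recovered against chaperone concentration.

**Symptom to expect:** Wells with the most trigger factor give little activity in a short read, but speed up if left running.

**Cause:** Trigger factor binds largely folded GAPDH monomers in competition with tetramer formation. Activity therefore follows a lag, which gets longer as chaperone increases and persists despite a 100-fold dilution. A two-minute rate can make subunits waiting to assemble look like protein that never folded.

**Correction:** The essential change is to read beyond the lag.

1. Export complete time courses.
2. Choose the read length using the wells richest in chaperone. Begin with 30–60 minutes, a window that has not been validated, and prolong it until the slope no longer increases. Substrate loss and product buildup can bend long traces, so check that native wells stay linear over the same absorbance range.
3. For each well, fit the steepest straight region after the upward bend. Require a sustained stretch, since an automatic maximum-rate setting can select a few noisy points.
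4. Divide by the slope for the same quantity of native GAPDH in the same well volume.

**If yield still declines at high chaperone:** This can happen even with correct fitting. Set up four more wells. Load two from a single low-chaperone reaction that has a visible lag, and two with native enzyme. Bring one well of each pair up to the greatest trigger factor concentration carried onto the plate. Read until all slopes are steady. A difference between the native wells shows that the chaperone affects activity directly.

**Action:** When the two refolded wells match throughout, investigate the refolding incubation. When the supplemented well ends on a shallower slope, give every well the same carryover or state yields as lower limits. When it starts later but ends parallel to its partner, report the steepest-region values as recoverable activity.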